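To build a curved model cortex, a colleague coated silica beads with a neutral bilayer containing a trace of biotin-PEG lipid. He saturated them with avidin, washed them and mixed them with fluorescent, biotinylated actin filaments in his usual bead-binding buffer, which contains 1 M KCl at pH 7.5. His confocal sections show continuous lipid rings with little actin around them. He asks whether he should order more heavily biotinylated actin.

The telling detail is avidin paired with molar salt. On a bead, as on a coverslip, positive avidin pulls negative actin towards its binding pockets. Molar KCl screens that pull, and extra biotin offers little help to filaments that stay out of reach.

He should keep his actin and repeat the loading at 50 mM KCl. He can add roughly 10–100 nM actin at ten-minute intervals until rim fluorescence stops increasing, then wash at the same salt concentration. If molar salt is essential, he should coat the beads with neutravidin or native streptavidin.

Bright rims will not establish that biotin is responsible. He needs a matching tube in which the avidin-coated beads are blocked with free biotin before meeting actin. Substantial retention there would be a reason to use neutravidin. He should also verify that the rims persist in his imaging buffer.

Support for this advice is mainly qualitative, so comparing blocked and unblocked beads at a few salt concentrations is worthwhile before preparing a large batch.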